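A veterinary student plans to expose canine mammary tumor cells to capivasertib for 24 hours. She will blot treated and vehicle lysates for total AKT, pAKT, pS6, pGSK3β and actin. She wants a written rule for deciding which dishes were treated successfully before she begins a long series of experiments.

**1. Most people would first require equal total AKT in every lane. What is the risk?**

She could throw out dishes in which the drug worked. A day of 25–50 µM capivasertib weakens total AKT in gallbladder cancer cells. Other lines keep a steady band, so for dog cells a drop is a suspicion worth checking.

**2. Could she go by pAKT instead?**

It is not enough alone. I'd bet it rises, but the drug blocks phosphorylated AKT anyway. A fading total band would also inflate pAKT/total AKT. She should run about three independent pilots at her intended dose and time, with viability alongside. Dividing each band by actin, and then by the same ratio in vehicle, gives fold changes from which to set cutoffs and pAKT's direction.

**3. Which rule should she write down?**

My first try would rest on downstream signaling. She should pass dishes with even actin and lower pS6 than vehicle, backed by lower pGSK3β, whether total AKT drops or stays put.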